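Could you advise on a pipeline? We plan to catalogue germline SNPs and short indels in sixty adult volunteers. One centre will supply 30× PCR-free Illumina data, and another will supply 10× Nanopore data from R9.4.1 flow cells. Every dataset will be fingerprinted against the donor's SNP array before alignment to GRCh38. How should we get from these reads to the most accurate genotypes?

With two centres, most people would worry about sample swaps, but your fingerprinting covers that.

I'd think harder about having one measurement that is nearly always right and a second that is sparse and error-prone. When such measurements are merged, there is little room for improvement and plenty for damage. A trained model doesn't necessarily discount the poorer input enough.

Your short reads will resolve most sites cleanly. A handful of Nanopore reads will disagree over the length of homopolymers and tandem repeats, muddying those sites, while helping in only a small part of the genome. Your catalogue could gain false indels and lose real ones.

At your depths, joint calling can give about three times the error of Illumina alone, even with a model trained on that coverage mix. Make Illumina-only Clair3 your default. Combining earns its place when Illumina falls below about 15×, or when Nanopore approaches 30× and you care about SNPs or duplicated regions.

Not every lab sees this penalty, so test it. Downsample a truth genome excluded from training to 30× and 10×, call each platform separately and both together, and score SNPs and indels apart. Adopt the joint calls only if they beat the better single platform for the variants you need.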